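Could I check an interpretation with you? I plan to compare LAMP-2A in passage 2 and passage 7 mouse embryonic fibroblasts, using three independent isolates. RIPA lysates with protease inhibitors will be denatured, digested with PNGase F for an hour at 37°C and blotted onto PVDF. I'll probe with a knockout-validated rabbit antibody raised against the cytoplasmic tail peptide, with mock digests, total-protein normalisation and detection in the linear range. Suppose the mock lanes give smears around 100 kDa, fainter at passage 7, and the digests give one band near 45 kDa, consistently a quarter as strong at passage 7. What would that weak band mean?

A faint LAMP-2A smear alone would be ambiguous, because altered glycosylation in older cultures could spread the signal or change its transfer. Your digest deals with that. Both passages collapse to one band near the expected polypeptide size, with no residual smear to hold the missing signal. Your antibody also binds the cytoplasmic tail, which carries no glycans and distinguishes 2A from the other splice forms, so PNGase F should neither create nor destroy its epitope.

The most plausible route to a false loss is clipping of that short tail. Passage 7 fibroblasts are often approaching senescence and rich in lysosomal proteases, and an hour at 37°C might seem to give them an opportunity. However, your lysates contain inhibitors and are denatured before that incubation, so reproducible destruction of three quarters of the epitope is unlikely. Any tail removed while the cells were alive would represent a real loss of intact receptor.

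Extraction also deserves a thought, since some LAMP-2A occupies cholesterol-rich membrane domains that resist mild detergent. RIPA is considerably harsher, though, and most of the protein would have to become insoluble specifically at passage 7 to explain your result. Nothing you describe suggests such a large shift.

What does affect the wording is the denominator. Late-passage fibroblasts tend to be larger and contain more protein, so equal loading represents fewer cells. The decline per cell could therefore be smaller than fourfold, while the decline per lysosome could be greater. Neither possibility undermines a comparison made against total protein within the linear range.

I would read the weak band as a real reduction in intact LAMP-2A, to about a quarter of the passage 2 level per unit of extracted protein. With three independent isolates agreeing and the mock lanes pointing the same way, I would be quite sure of that and report it without further controls. Just keep the claim to abundance, since the blot does not measure chaperone-mediated autophagy itself.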